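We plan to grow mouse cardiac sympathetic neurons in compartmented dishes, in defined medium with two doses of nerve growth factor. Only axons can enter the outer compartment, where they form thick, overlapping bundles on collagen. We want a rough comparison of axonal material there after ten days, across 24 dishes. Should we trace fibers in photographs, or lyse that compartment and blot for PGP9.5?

Whenever a bulk signal stands in for one cell type, I ask what else goes into the tube. A marker misleads when a second population makes it and is collected along with the first. Ventricular tissue has exactly that problem. Cardiomyocytes make PGP9.5, also called UCHL1, and appear to supply around three quarters of it in healthy mouse myocardium, so a heart homogenate blot cannot measure nerve supply.

Your outer compartment, however, contains only axons. With no muscle or other cells present, the PGP9.5 you collect is neuronal.

I would choose the blot, since overlapping bundles are hard to trace. Plate equal numbers of neurons, harvest each outer compartment completely and load the same fraction of each lysate. Keep the exposure linear, and compare axonal PGP9.5 per dish between doses.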